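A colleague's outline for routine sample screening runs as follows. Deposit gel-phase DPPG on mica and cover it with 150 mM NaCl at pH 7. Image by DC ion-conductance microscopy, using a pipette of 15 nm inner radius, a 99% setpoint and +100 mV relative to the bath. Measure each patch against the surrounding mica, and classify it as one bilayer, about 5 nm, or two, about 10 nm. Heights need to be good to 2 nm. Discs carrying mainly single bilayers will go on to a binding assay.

The plan is sound as written. A lipid-to-mica step does deserve a moment's thought, since the two surfaces differ in charge and the apparent height can depend on pipette bias. That becomes a problem when someone needs thickness to better than a nanometre, or averages positive and negative scans in the hope of removing the error. Such an average would put a single DPPG bilayer near 3 nm.

This outline uses +100 mV alone and allows an error of 2 nm. For DPPG on mica under these conditions, the uncorrected height at that voltage is within about 1 nm. That meets the tolerance comfortably, and it is far smaller than the 5 nm gap between the two classes. Extra polarities or atomic force microscopy would not change which discs pass.

Level each image on the bare mica, read heights from flat patch interiors, and divide the classes at about 7.5 nm. Go ahead with one scan per field, and send the discs with mainly single bilayers to the assay.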